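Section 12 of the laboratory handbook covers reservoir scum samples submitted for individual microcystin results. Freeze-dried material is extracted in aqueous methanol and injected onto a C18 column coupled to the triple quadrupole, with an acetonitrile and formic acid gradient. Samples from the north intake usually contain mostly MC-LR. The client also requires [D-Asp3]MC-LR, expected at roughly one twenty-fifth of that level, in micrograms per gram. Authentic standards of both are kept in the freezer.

1. **Use 981.5 → 539.3 for quantitation and 981.5 → 375.2 for qualification.** This choice matters most. Material rich in MC-LR may contain dmAdda isomers, in which the Adda backbone is one methyl short. They can overlap the target and yield the customary 135.1 and 213.1 ions, raising the result while routine identity checks still pass. Of the relevant isomers, only the target produces both selective ions.

2. **Include 599.4 as a supporting ion.** It provides further evidence that Adda has kept its methyls.

3. **Record 553.3, 361.2 and 585.3 from 981.5.** Moving the missing methyl to Adda shifts the three target fragments by 14 Da to these values. Flag samples in which all three peak beneath the target.

4. **Check resolution from [Dha7]MC-LR.** It shares the quantifier, so chromatography must exclude it. MC-LR marks its approximate position, and the target should elute slightly earlier. The O-demethylated isomer shares 375.2 but elutes much earlier.

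5. **Set quantitation limits on 539.3 and 375.2.** Limits inherited from the stronger 135.1 signal would be too optimistic. Use longer dwell times or a more concentrated extract when needed.

6. **Calculate three concentrations for each scum extract.** Calibrate 539.3, 375.2 and 135.1 independently against the authentic standard. Agreement between the first two supports the result, and a surplus on the third suggests concealed isomers. Clean controls cannot substitute for this check because the interferents arrive with the sample.

7. **Issue the 539.3 result, converted to dry mass.** A value resting on 135.1 alone must be described as summed isomers, because that ion cannot distinguish them.

Confirm the transitions and elution order locally before first use. The dmAdda identities have not been verified with authentic standards, and their usual abundance is not established. They matter little for total microcystins or for samples in which [D-Asp3]MC-LR is plentiful.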